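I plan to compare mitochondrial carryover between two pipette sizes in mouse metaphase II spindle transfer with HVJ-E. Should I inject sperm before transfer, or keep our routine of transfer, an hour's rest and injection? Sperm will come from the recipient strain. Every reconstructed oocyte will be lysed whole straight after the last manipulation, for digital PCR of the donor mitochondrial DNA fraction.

Your routine handles responsive cells and then leaves them time to react, which can change their behaviour before it is assessed. Aspiration and fusion can activate oocytes, probably through calcium entry, letting meiosis resume without sperm. Injecting first, then immediately exchanging spindles with low cytochalasin and rapid fusion, can preserve fertilization. Reports are mixed, so anyone who needs zygotes should compare both orders.

To mislead you, though, activation would have to change either the quantity measured or which cells get counted. You lyse everything whole, without selecting for fertilization, and the donor fraction is set by how much cytoplasm travels with the spindle. An oocyte in anaphase gives the same answer as one in metaphase. Keep your routine for both pipettes, and divide donor copies by total copies.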